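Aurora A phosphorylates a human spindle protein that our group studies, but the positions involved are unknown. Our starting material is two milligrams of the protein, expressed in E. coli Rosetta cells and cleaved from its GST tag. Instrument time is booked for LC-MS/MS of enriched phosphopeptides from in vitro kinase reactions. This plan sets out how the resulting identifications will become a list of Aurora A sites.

A site will qualify only if its spike-normalised peak area, extracted from every run, consistently exceeds that in kinase-free controls by more than replicate variation. We will therefore incubate one substrate batch with ATP in triplicate both with and without Aurora A, then digest, enrich and measure all six alike, separated by blanks. Identification alone is insufficient, since protein from E. coli can show phosphosites without added kinase, and these appear too irregularly for one control to catch. Not every laboratory observes this, so our controls will establish its extent here.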